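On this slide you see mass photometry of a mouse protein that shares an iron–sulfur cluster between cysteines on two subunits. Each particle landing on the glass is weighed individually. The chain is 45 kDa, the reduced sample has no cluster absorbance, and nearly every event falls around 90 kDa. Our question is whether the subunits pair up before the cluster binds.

This histogram cannot tell us, because a single colorless metal ion, picked up during purification, could be tying those cysteines together. You need three more measurements at matched concentration. Weigh the protein after a night at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0. Weigh a properly folded mutant with alanine replacing those cysteines. Then remove the chelator, reconstitute the wild type's cluster anaerobically, and weigh promptly. Monomer, monomer and returning dimer would mean that the cluster does the pairing. Dimers surviving mutation and verified stripping probably pair by themselves.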